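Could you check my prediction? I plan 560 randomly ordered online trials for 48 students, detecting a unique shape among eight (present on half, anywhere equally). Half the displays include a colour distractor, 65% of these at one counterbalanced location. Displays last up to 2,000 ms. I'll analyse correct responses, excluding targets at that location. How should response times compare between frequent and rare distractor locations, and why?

A colour singleton draws attention away from the shape search. When it keeps appearing in one place, people learn to give that location less priority, so it captures attention less and is rejected sooner.

Random ordering also produces more immediate repeats there, which could help without any lasting learning. A frequent-location distractor follows one in the same place on about 33% of occasions, compared with 2.5% for a rare-location distractor. If a repeat saves roughly 20 to 30 ms, that imbalance contributes only 6 to 9 ms, a modest part of the likely effect. Your roughly 180 frequent-location and 100 rare-location trials per person also leave plenty for reporting the comparison without repeats.

Responses should therefore be faster with the distractor at the frequent location, probably by a few tens of milliseconds, mainly because of learned spatial suppression. Distractor-free trials should generally be fastest, at least when a target is present. Expect the frequent-location advantage to shrink slightly but survive when repeats are removed.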